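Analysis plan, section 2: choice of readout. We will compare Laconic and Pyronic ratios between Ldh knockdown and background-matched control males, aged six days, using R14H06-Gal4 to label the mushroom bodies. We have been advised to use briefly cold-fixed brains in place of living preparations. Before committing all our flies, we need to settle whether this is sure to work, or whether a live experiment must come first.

The method works in this preparation, so no live pilot is required. Ldh knockdown raises Laconic YFP/CFP and lowers Pyronic YFP/CFP in fixed γ lobes, meaning less lactate and more pyruvate. How much signal is lost or distorted relative to live imaging is unknown, so we will not assume live effect sizes.

All brains will be handled identically: dissected in PBS, fixed in ice-cold 4% paraformaldehyde for 30 to 45 minutes, and mounted. We will excite at 458 nm, collect 480–500, 525–545 and 595–615 nm simultaneously, and correct background and autofluorescence by linear unmixing. The outcome is mean YFP/CFP per lobe in one 1 μm slice at its widest part. The Ldh-poor α lobes and the second sensor control for uniform optical artifacts.

Only if the protocol fails will we bathe fresh Laconic brains in PBS with 0 or 40 mM L-lactate for 20 minutes before fixing, switching to live imaging if lactate does not lower the ratio.

Resting levels would require living flies and fall outside this study. We will commit the cohort to fixation and report relative genotype differences in fixed tissue.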